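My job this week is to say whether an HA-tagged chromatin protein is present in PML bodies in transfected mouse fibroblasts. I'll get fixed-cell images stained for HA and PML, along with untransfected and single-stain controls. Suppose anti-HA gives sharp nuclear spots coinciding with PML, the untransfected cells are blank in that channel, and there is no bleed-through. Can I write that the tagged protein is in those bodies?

I recall that an antibody can stain a fusion in the nucleoplasm yet miss its nuclear puncta, as one p32 antibody does. If I were claiming absence, I'd need to test this same antibody and protocol on puncta marked by a fluorescent fusion of my target.

But my claim rests on spots that do stain, with controls supporting their specificity. Missing some protein could not undo that positive signal, so I need no extra construct. I'll check the overlap as usual and report that the HA-tagged protein is present in PML bodies.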